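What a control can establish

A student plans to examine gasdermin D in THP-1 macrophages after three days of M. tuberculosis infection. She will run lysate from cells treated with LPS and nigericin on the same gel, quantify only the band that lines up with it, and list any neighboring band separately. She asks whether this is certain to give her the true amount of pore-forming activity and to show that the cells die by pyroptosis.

Her procedure identifies the canonical fragment, but it guarantees neither of those further conclusions. Infected THP-1 cells yield a pair of GSDMD bands at 30–32 kDa. Two different antibodies react with each, and just the upper one travels with the fragment induced by LPS and nigericin. The reference lane thus resolves a question that size and antibody agreement cannot.

Pore activity is another matter. The lower band could come from a different cleavage or from later alteration of the canonical fragment, and its capacity to form pores remains unproven either way. The upper band alone has not been established as a better measure of activity than the two combined.

Cleavage also does not show what kills the cells. In this infection, THP-1 death is reduced neither by the GSDMD inhibitor disulfiram at 20 µM nor by deleting caspase-4/5, although that deletion markedly lowers IL-1β secretion.

She should keep her design, report the matching band as canonical cleavage, and show the unassigned band with its effect on her conclusion. She should reserve the word pyroptosis until a separate experiment shows that death depends on GSDMD.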